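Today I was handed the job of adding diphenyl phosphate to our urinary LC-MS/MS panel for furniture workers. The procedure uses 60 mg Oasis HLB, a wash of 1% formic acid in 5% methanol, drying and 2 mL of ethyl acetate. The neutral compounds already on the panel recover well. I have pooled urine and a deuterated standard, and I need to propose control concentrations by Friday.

What stands out is that a strong acid has to leave HLB in plain ethyl acetate after an acidic wash. Diphenyl phosphate can be largely lost that way, and our neutrals would give no warning. Tight binding to the sorbent is a possible but unproven cause, and the evidence is slim, so I need my own numbers.

I will take the whole panel through HLB and Bond Elut Plexa, because a switch could cost me a polar neutral. Each gets blanks, three aliquots spiked before extraction and three spiked afterwards. The pool probably contains diphenyl phosphate already, so I will follow the deuterated form. Recovery is 100 × pre-extraction area / post-extraction area.

If it is low, I will analyze the load effluent, the wash and a second elution with ammoniated methanol. Finding it in the first two means poor retention, and finding it in the last means incomplete elution. Then I will change sorbent or eluent, since stronger controls would do nothing for the workers' samples. Friday's concentrations must wait until I know recovery and ion suppression.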